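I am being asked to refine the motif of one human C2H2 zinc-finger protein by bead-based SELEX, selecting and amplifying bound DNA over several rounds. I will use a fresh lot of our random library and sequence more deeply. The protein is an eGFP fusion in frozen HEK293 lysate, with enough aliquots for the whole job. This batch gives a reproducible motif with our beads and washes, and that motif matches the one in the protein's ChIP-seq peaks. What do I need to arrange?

Lysate makes me stop for a moment. In bead SELEX on human C2H2 arrays, it delivers a motif less than a fifth of the time, while wheat germ extract manages around half. If this were an untested array, I would start in wheat germ and would not read a blank as evidence against binding.

But that problem concerns getting a motif at all. My batch already gives one under our conditions, and an independent assay agrees with it. Whether the gap comes from the protein source or from constructs, beads and washes, this combination works. Sequence preferences also agree closely between sources that succeed, so remaking the protein offers me little.

I will follow our normal routine.

1. I will reserve enough aliquots for every round of duplicate selections, together with our usual eGFP-only control.
2. I will prepare our usual capture beads, block the beads and plate, and wash them.
3. For each round, I will thaw an aliquot on ice, capture the fusion and wash away the rest of the lysate.
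4. I will add the random library in our normal binding buffer, keeping the incubation and washes that work for this protein.
5. I will elute the bound DNA, amplify it and give it our standard preparation for the next round, saving a portion each time.
6. After the usual number of rounds, I will sequence the saved pools and the starting library at the greater depth. The starting library lets me separate enrichment from bias in its base composition.
7. I will build the refined motif from the preferences shared by the duplicates.

The job needs no new expression system and no pilot. I will book the sequencing and start with the lysate in the freezer.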